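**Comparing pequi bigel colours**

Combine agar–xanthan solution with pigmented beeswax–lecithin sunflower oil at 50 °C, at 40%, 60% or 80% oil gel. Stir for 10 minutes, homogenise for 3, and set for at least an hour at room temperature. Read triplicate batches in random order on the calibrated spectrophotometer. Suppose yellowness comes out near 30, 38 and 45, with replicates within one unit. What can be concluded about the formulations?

The steps in yellowness are 8 and 7 units against a replicate spread of about one, so a processing artefact would have to be large and track composition to explain them. Assuming the same pigmented oil gel throughout, pigment loading rises in the ratio 1 to 1.5 to 2.

I would first ask whether the pigment is lost or its signal saturates. Pequi carotenoids oxidise, but 13 minutes at 50 °C should cost roughly a few percent at most, compared with loading increases of 50% and 33%. Yellowness does level off once most blue light is absorbed, and doubling the pigment here raises it by only half. Still, the second step is nearly as large as the first, so no plateau is obscuring the ranking.

Next, the mixture could set unevenly. Agar gels at roughly 35 to 40 °C, so it remains fluid during mixing, while beeswax in oil may begin crystallising around 45 to 50 °C. Some crystals may therefore form early, and the 80% blend may be oil-continuous where the 40% blend is water-continuous. Both would alter light scattering and could shift yellowness by a few units. However, a sample about a centimetre thick should cool within tens of minutes, inside the hour allowed, and agreement between batches argues against erratic mixing or setting. Reproducible differences in structure are part of each formulation's real colour.

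You can conclude that yellowness increases clearly with oil gel content, in the order 40%, 60% and 80%, by roughly 3.5 to 4 units per ten percentage points over this range. If these are b* values, the differences should be readily visible. More carotenoid-bearing oil is the likeliest main cause, although pigment and structure change together, so the readings do not establish better pigment retention or storage stability.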